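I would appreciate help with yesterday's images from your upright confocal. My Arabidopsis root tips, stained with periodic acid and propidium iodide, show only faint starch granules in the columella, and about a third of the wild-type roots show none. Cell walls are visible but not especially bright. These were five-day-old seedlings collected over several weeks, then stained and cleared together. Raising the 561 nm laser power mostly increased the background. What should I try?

My best bet is a weak pseudo-Schiff reaction, because the walls should be bright too, however much starch is present. More laser power will not rescue that, so I would stain a small batch with fresh reagents.

Fix in 50% methanol and 10% acetic acid at 4°C at least overnight. Rinse, then oxidize in fresh 1% periodic acid for 40 minutes at room temperature. Rinse again and stain for one to two hours in 100 mM sodium metabisulfite and 0.15 N HCl, adding propidium iodide to 100 µg/mL just before use. Prepare this in the hood. The acidic bisulfite is essential, and old metabisulfite loses strength. Rinse, clear overnight in chloral hydrate and mount in Hoyer's medium.

The next suspect is storage, since your seedlings waited for different lengths of time. Check whether the blank roots came from the oldest collections, and include freshly fixed and stored wild type in the new run. If both are bright, the staining was at fault. If only the fresh roots are, keep storage short and equal, ideally under a week in cold fixative.

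Some roots may also have had little starch, especially if plates or growth conditions varied. Put a few fresh seedlings in Lugol's iodine for a minute or two, rinse, mount in chloral hydrate and view promptly in brightfield. Dark columella granules confirm that starch is present, while pale tips point to growth conditions. Keep sucrose, lighting and harvest time consistent. Lugol's is also a good fallback if you only need presence or absence.

On the confocal, 561 nm is suitable. Collect roughly 580 to 700 nm with the pinhole at one Airy unit, and take a stack through the whole root cap at 1 µm steps. Try this on yesterday's blank roots first, since a single plane can easily miss the columella.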